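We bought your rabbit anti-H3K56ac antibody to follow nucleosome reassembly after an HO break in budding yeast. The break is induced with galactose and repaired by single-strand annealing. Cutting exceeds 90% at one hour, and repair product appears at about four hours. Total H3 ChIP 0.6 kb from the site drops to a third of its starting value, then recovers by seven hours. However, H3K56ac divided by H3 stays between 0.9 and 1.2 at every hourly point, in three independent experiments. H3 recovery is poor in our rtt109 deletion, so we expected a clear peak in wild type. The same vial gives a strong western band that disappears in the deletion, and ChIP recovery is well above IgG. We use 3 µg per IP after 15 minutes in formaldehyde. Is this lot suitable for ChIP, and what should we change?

The lot is probably suitable. Wild type can stay flat because sirtuins, presumably Hst3 and Hst4, appear to remove the mark soon after deposition, despite checkpoint activation. Your H3 recovery already shows reassembly.

Run cultures with and without 25 mM nicotinamide, a sirtuin inhibitor, present from HO induction onward. Check cutting, repair and Rad53 phosphorylation in both. Sample every 30 minutes from three to seven hours, since any rise should be brief. Plot H3K56ac/H3 separately for the break and an uncut locus, as nicotinamide can raise acetylation globally. A break-specific rise only with nicotinamide would support this explanation.

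Your western only establishes specificity on denatured histone, so also ChIP wild type and your rtt109 deletion side by side, with S phase cells as a positive control. The deletion should fall near IgG. If substantial signal remains, the antibody probably recognises other H3 forms. Try 0.5, 1 and 3 µg in both strains, and request another lot if none separates them. Your fixation is reasonable.

If the treated trace is also flat, check by western that nicotinamide raised bulk H3K56ac. A high baseline in cycling cells could also hide a peak. Arrest in nocodazole (15 µg/ml, about two to three hours), confirm by western that the mark has fallen, then add nicotinamide and induce HO. Avoid G1 arrest, which limits resection.

Should a validated ChIP stay flat, follow deposition directly with an inducible tagged H3.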